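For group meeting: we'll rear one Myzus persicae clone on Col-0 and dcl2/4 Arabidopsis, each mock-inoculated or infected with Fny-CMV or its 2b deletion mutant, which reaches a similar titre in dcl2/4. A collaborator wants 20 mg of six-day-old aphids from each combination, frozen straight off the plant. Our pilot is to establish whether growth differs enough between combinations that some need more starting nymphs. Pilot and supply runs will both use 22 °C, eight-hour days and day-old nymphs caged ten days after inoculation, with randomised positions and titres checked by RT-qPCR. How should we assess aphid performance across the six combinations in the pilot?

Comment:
The usual measures of aphid performance are mean relative growth rate, fecundity and colony increase, which serve to compare host quality. Our decision is narrower: how many nymphs must we cage to recover 20 mg at six days old? Offspring counts describe a period after our harvest. Relative growth rate corrects for starting size, but randomly allocated, day-old nymphs of one clone should start alike, so weighing each tiny animal would add handling damage and noise. It would also ignore those that die or wander off.

Might reproduction contaminate a simple final weight? At 22 °C, six-day-old Myzus should mostly be late nymphs or just moulting to adults, and any newborns would be easy to exclude by size. Could the balance limit us? Individuals should weigh a few tenths of a milligram, perhaps less on poor hosts, so a group of twenty gives a few milligrams, comfortably measured on a balance reading to 0.01 mg. Fresh weight is appropriate because the collaborator's material will be frozen without starving or drying.

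The deletion mutant may accumulate less in Col-0 than in dcl2/4, and severely infected plants may be stunted, poorer hosts. That would complicate a claim about mechanism, but here it is simply part of the yield we need to predict. Temperature, day length and infection age match between pilot and supply, with positions randomised and titres already checked, so those effects should carry over.

We'll cage a counted group of day-old nymphs on each of about six plants per combination, at the density intended for supply, then count and immediately weigh each cage's survivors together when they are six days old. Our measure will be milligrams recovered per starting nymph, with the plant as the replicate. Dividing 20 mg by that figure gives each combination's starting number, rounded up to cover the variation between plants. We can be fairly sure this single endpoint weighing will tell us what we need.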